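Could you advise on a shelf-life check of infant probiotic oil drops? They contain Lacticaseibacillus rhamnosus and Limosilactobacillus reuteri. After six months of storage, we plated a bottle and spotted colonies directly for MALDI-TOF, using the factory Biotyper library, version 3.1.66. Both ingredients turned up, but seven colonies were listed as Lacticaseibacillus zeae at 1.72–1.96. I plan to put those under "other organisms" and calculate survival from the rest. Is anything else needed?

Hold the calculation, because those seven are probably your L. rhamnosus, and excluding them would understate its survival. Although that library holds many L. rhamnosus spectra, direct spots of the species can still match L. zeae best, typically at 1.7–2.0. I would proceed as follows.

1. Review the ranked matches and repeat the weak spots with 70% formic acid, which may improve the spectra.
2. Most importantly, make L. rhamnosus your first PCR target, choosing primers known not to react with L. zeae or L. casei. Run authenticated L. rhamnosus as a positive control and L. zeae, L. casei and L. paracasei as negatives.
3. Back up each positive independently, for example with a second specific PCR, and only then add it to your L. rhamnosus count.
4. Where good DNA gives no product, move to L. casei and L. paracasei assays, then genome sequencing.

Test the individual isolates, since the drops should contain L. rhamnosus DNA whatever these colonies are. My expectation has a slim evidence base, and may not carry over if you update the library or switch to full protein extraction.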